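In practical experience, oxygenated haemoglobin (Hb) and a protein partner can lose their ability to interact when both are dialysed overnight without a reductant, even at 4 °C. Routine buffer matching for isothermal titration calorimetry (ITC) can therefore make a real interaction look absent.

Which protein fails is unknown. Oxidative damage to concentrated Hb is one untested explanation, and oxidation of the partner's free cysteines is another. Protect both proteins, because replacing or diluting only the Hb would not rescue a damaged partner.

The following procedure is recommended, with concentrations suited to low-micromolar binding. Its advantage over plain buffer rests on experience rather than a documented side-by-side comparison.

1. Prepare Hb at 1.3 mM tetramer and the partner at 130–200 μM.
2. Dialyse both overnight at 4 °C against excess phosphate-buffered saline (PBS) containing 1 mM β-mercaptoethanol.
3. Titrate Hb into the partner at 25 °C.
4. Subtract a matching titration of Hb into dialysate, because Hb tetramers dissociate on dilution and produce their own heat signal.

The problem is known for human Hb with one version of the haemoglobin receptor HpuA, at these concentrations. Do not assume that more dilute samples, shorter dialysis or other partners escape it.

If another partner gives a flat trace after dialysis without reductant, split fresh samples of both proteins. Dialyse one pair with reductant and one without, then run identical titrations with matching blanks. If reductant clearly improves binding, keep it and repeat earlier unprotected negatives. This does not identify which protein failed. If the unprotected pair binds as well or better, use plain buffer. Two flat traces are inconclusive, so test undialysed proteins by pull-down or NMR, which can detect binding that ITC misses.

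Plain PBS remains appropriate for short pull-downs, even with dilute Hb coupled to beads overnight, and for prompt ITC after gel filtration of both proteins. For the latter, titrate 600–800 μM partner into 20–40 μM Hb and subtract a partner-into-buffer blank. With HpuA, the two ITC routes give affinities within about twofold, although partner solubility can prevent a complete curve. Prefer gel filtration when a reductant could break essential disulphide bonds, as in Hb:haptoglobin complexes.

If the proteins must dialyse overnight, protect both with reductant. If reductant is unsuitable, gel-filter both and titrate promptly.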